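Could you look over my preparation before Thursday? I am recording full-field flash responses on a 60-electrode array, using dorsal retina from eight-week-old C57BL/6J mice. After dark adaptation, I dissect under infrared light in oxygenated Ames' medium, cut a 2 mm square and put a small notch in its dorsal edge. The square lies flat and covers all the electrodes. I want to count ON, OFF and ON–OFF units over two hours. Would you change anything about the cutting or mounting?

Keep your notched square. The outline becomes a concern in chick retina, and plausibly in other birds, where corners and minor injuries can start a wave of spreading depression that suppresses the whole piece. Your tissue comes from mice, whose retina does not normally need that precaution. Rounding it would add handling and might cost you electrode coverage.

Remove the vitreous thoroughly, hold the tissue only at its margin, and lay it ganglion cells down on the array. Use the notch to record its orientation. Perfuse with warm, oxygenated Ames' medium, and allow about half an hour for contact and firing to settle.

Then present repeated light steps, sort the spikes and classify each unit by whether its firing rises at light onset, at offset or at both. Repeat the same stimulus at the end to confirm that responses have held up. If some electrodes are quiet, make the ordinary checks for leftover vitreous, poor contact and inadequate perfusion. You can go ahead on Thursday as planned.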